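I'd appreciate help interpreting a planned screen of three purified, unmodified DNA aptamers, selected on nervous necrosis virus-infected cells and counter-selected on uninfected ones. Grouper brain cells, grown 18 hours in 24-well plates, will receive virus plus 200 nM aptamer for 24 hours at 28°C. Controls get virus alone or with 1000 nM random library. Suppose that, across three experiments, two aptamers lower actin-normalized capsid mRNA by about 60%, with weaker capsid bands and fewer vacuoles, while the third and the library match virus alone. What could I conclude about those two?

If this screen gave a false antiviral result despite clean controls, the likeliest hidden cause would be that the two aptamers harmed the cells, leaving them less able to support replication. No well contains aptamer without virus, so toxicity is not measured directly. To explain a 60% fall, however, the damage would have to be substantial and suppress capsid RNA much more than actin RNA, since simple cell loss is largely removed by normalization. Purified, unmodified DNA at 200 nM for one day is generally well tolerated. The library has no effect at five times that dose, and neither does the third aptamer, so any toxicity would have to be sequence-specific. The cultures also show fewer vacuoles, which in an intact monolayer fits protection better than injury. Toxicity is therefore unlikely, and a viability reading on uninfected, treated cells would be a simple confirmation.

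A second possibility is that carried-over aptamer interferes with reverse transcription or PCR. Little should survive removal of the medium and RNA extraction, and such interference could not weaken a capsid protein band or reduce vacuolation. Agreement between the molecular and visible readouts dismisses it.

The supported conclusion is that these two aptamers inhibit nervous necrosis virus infection in cultured grouper brain cells in a sequence-dependent way, lowering capsid RNA by about 60% at 200 nM and 24 hours, with corresponding reductions in capsid signal and cytopathic effect. The experiment does not identify their target or the step affected, because selection on infected cells can yield binders to either viral or host molecules, and the aptamers were present throughout infection. Titration of infectious progeny, a dose series and a time-of-addition experiment would be the natural next steps.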